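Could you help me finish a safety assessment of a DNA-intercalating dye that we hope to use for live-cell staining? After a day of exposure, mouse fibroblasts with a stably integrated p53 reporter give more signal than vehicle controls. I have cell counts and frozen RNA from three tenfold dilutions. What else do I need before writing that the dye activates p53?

The natural next move is qPCR for Cdkn1a and Mdm2, but a positive result would leave your question open. Nucleosome-destabilizing intercalators, including doxorubicin, can turn on integrated reporters in cells lacking p53, and at least one turns on native targets there too.

Put your effort into running both assays in your fibroblasts and a matched pool of Trp53-knockout clones. Blot treated cells to confirm that p53 is absent. Add bleomycin, which cuts DNA without stripping histones and should need p53 to raise the reporter. Aclarubicin should raise it in either genotype. Switch to twofold or finer dilutions, since the response may peak within a roughly threefold window.

Calculate fold change and absolute increase per cell, checking readings against background, because knockout can lower the baseline several hundredfold. A response that disappears is p53-dependent. One that remains has an independent component, although p53 may still contribute normally. In that case, examine the micrococcal nuclease ladder alongside comet assays and γH2AX.

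This advice rests on a few human lines, and reports conflict, so use those controls to check it in mouse cells.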